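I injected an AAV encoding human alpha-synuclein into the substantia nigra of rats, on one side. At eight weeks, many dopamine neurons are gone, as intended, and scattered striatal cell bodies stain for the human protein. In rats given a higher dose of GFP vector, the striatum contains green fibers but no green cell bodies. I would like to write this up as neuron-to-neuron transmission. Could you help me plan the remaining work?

First find out whether those striatal cells make the protein themselves. Vector escaping from dying terminals and transducing them is a leading explanation. Your GFP rats give no grounds for favoring protein transfer, whatever their dose, because their axons stayed intact.

1. Find a subtoxic synuclein dose. Calculate survival as 100 × injected-side nigral count / opposite-side count, and check terminals with dopamine transporter staining.
2. Compare that dose, the toxic dose, GFP alone, and GFP plus the toxic dose. The last group matters most. Match capsid, promoter and survival time, and equalize total particles between the GFP groups.
3. If striatal cells turn green only with degeneration, treat the spread as nonspecific. If synuclein appears alone despite degeneration and sensitive GFP detection, protein transfer gains support.
4. Look for transgene RNA by in situ hybridization and for vector genomes in isolated striatal cells. Evidence for vector release is indirect, and these tests separate it from uptake of leaked protein.

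Meanwhile, report that striatal neurons contained synuclein after degeneration, and that your data cannot distinguish protein transfer from vector transfer.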